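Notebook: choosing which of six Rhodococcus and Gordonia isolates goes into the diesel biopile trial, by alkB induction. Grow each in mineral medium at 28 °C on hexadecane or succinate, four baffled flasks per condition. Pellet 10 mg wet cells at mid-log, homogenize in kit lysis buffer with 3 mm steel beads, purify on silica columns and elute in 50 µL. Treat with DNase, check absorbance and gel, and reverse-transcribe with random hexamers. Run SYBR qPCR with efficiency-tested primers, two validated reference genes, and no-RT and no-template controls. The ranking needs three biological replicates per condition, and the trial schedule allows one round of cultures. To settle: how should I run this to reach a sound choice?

The ranking depends on recovering representative RNA from both carbon sources, with only one spare flask per condition. Genomic DNA and unequal amplification are already addressed by the DNase, controls and tested primers. Residual hexadecane could interfere with purification, but column washing and the reference genes make that a lesser concern.

Lysis is more troubling. Rhodococcus and Gordonia have tough envelopes rich in mycolic acids. Steel beads of 3 mm suit tissue and provide few effective impacts on micron-sized cells, so 10 mg in kit buffer may release very little RNA. Reference genes correct for a moderate loss of yield, but cannot rescue a transcript that falls below quantification. That would happen first to basal alkB on succinate, the denominator of every induction ratio. Your ranking could then partly reflect how easily each isolate breaks, and the gel would reveal poor yields only after the samples were spent.

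Harvesting also treats the conditions unequally. Succinate cultures should pellet reasonably well, whereas these hydrophobic cells often cling to hexadecane and float with it. Discarding that layer could remove the cells most actively using alkane. Reference genes cannot correct for collecting the wrong subpopulation, and the loss would probably vary among isolates, potentially penalizing those best at colonizing oil.

I would keep the culture and qPCR design and make two changes. First, harvest both conditions by rapid filtration of well-mixed culture, including floating clumps, and freeze the biomass immediately in portions. Second, replace the steel beads with roughly 0.1 mm zirconia or glass beads in a high-speed beater, cooling between bursts and confirming RNA yield and integrity on spare inoculum before extracting the real samples. I am fairly sure the original lysis risks leaving you short of usable replicates, and moderately sure pelleting would distort the ranking.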